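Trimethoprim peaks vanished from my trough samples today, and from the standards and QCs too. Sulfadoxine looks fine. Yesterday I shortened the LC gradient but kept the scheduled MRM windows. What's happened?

Trimethoprim has most likely moved outside its scheduled MRM window, so the instrument is no longer looking for it when it elutes. Losing it from standards and QCs too points to the method, and sulfadoxine presumably still falls within its own window.

Inject a mid or high standard on the new gradient with scheduling off, monitoring m/z 291 to 230 and 291 to 123 throughout. Then go by what you see:

- If the peak appears at a new time, probably earlier, recentre its window and that of its internal standard. Allow about 60 seconds until retention is stable.
- If it is missing or near the solvent front, check that the divert valve isn't sending it to waste. Also restore any re-equilibration time you cut, allowing about ten column volumes.
- If it is still missing, run the old method. A peak there implicates the new gradient or an accidental edit, while no peak means checking the transitions and infusing fresh standard.

Recentre sulfadoxine as well, since it may be near the edge of its window. Then reinject the whole batch with standards and QCs, because signal outside the windows was never recorded. Keep the extracts cold and within their established stability, and recheck matrix effects and the lower quantification limit, as a faster gradient can add suppression that matters at trough concentrations.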